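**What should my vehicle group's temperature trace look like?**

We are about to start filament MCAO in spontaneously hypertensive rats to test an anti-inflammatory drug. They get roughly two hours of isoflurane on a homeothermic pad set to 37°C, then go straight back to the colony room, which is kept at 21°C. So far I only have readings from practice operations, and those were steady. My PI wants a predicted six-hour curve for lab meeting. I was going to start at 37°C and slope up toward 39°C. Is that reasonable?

**Best answer**

I would send the line downward first. In that room, expect your vehicle rats to bottom out around 34.5°C roughly three quarters of an hour after waking, then creep back toward 37°C over the next few hours. The recovery timing is only approximate. If you plot a mean, soften the trough a little, as the rats will not all hit bottom together.

Your steady readings show that the pad works. Underneath, isoflurane is opening skin vessels and turning down heat production, and normal regulation can lag behind waking even though the gas leaves quickly. You are removing the heat while the animal still needs it.

I would also drop the 39°C. That sort of fever can appear when ischemia reaches the hypothalamus, which depends on your filament and how long it stays in. Your strain can stay around 37–38°C after occlusion even with warmed recovery.

The numbers for the dip come from a thin evidence base in rats without stroke, so label the slide as a prediction. Then do this:

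1. Run a few shams and a few strokes with implanted loggers reading every five minutes or so. If you start rectal checks at two hours, you may never see the low point.
2. Put a thermometer next to the cages and record what it says.
3. Give them about six hours with half the cage on a 37°C mat, so they can move on and off the heat.
4. Work out each rat's lowest temperature, when it occurred, and how long the rat spent under a cutoff chosen in advance, say 36°C. Compare treatments, but read the actual temperatures too. Two equally chilled groups match perfectly.
5. Leave the loggers running for 24 hours. The odd rat goes under 35°C after warming stops, so be ready to extend it.

This matters because cooling is itself neuroprotective and could conceivably boost your drug. Believe a benefit once it holds in rats you know were normothermic.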